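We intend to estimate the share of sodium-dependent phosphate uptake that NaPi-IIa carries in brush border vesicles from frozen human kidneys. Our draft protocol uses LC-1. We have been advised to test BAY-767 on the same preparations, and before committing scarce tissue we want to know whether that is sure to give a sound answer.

**Rationale.** Used alone, LC-1 likely inflates the NaPi-IIa share, because it acts on all three SLC34 transporters. Its block in human kidney vesicles exceeds that of NaPi-IIa-selective BAY-767 by roughly 20–40 percentage points.

**Will the addition work?** Yes, it will show whether the answer in our samples depends on the inhibitor, and by how much. It cannot promise the true NaPi-IIa share, since no independent measure has been used to verify these human estimates. Even matching values would not prove that block was complete or selective.

**Measurements.** Each preparation will supply three arms containing 1% DMSO: vehicle, 100 µM BAY-767 and 100 µM LC-1. We will record 10-second uptake at pH 7.4 and 25°C, subtract the 125 mM KCl value from the 125 mM NaCl value, and express each inhibitor's reduction as a percentage of the vehicle result. If neither inhibits, we will troubleshoot the compounds and assay.

**Reporting.** Any excess will be called "additional LC-1-sensitive uptake". Conditional on BAY-767 remaining selective at 100 µM, we will present its effect as a lower bound for NaPi-IIa, always beside the LC-1 effect as estimated total SLC34 activity.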